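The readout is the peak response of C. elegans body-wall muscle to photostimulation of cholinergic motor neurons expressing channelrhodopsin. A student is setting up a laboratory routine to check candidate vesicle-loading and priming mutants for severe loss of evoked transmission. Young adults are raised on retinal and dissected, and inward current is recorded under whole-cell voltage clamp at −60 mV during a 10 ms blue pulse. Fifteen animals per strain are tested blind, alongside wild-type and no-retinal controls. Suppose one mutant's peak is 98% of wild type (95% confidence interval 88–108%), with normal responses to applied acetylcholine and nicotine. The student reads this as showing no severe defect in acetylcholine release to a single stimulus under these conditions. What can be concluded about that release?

The reading holds if the current is triggered through channelrhodopsin, if the mutant muscle is normally sensitive to acetylcholine, and if a severe fall in release would lower the peak.

The no-retinal animals test the first condition, since a light artefact or an intrinsic light response would persist in them. Normal responses to acetylcholine and nicotine support the second. Applied agonists also reach extrasynaptic receptors, so subtle synaptic changes remain possible, but concealing a severe release defect would require a several-fold gain in synaptic sensitivity that left both responses untouched.

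The third condition is the least directly established. Cholinergic motor neurons also excite GABAergic neurons, and chloride current can be inward at −60 mV, depending on the solutions. However, that contribution itself depends on acetylcholine release and arrives a synapse later, so it cannot plausibly replace a largely missing direct response.

Receptor saturation could also compress differences. Yet the peak sums currents from many release sites, and a severe priming defect would leave many of them silent, however saturated the others were. Severely underfilled vesicles should likewise activate fewer receptors during their brief transmitter transients. Saturation, or the strong drive of a 10 ms pulse, could soften a moderate defect, but is unlikely to turn a severe one into a normal peak.

Sampling error is the remaining concern. Testing was blind, and the interval's lower limit of 88% lies far above anything that would count as severe loss. Defects in refilling or replenishment might emerge during repeated stimulation, but the claim covers only one stimulus.

The student's reading therefore stands. The mutant shows no severe defect in acetylcholine release to a single photostimulus under these conditions, and the routine can proceed as planned.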